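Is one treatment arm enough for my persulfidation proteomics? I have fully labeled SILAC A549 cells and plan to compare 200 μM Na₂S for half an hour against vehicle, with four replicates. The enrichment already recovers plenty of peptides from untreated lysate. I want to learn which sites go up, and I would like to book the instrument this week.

Before booking, pilot that pulse against vehicle with a polysulfide positive control, such as 200 μM Na₂S₄ for 30 minutes. Sulfide does not directly modify reduced thiols, so brief exposure can raise almost nothing while polysulfide or hours of GYY4137 raises most quantified sites. If only Na₂S₄ shifts your ratios, the assay works and your pulse caused no detectable induction. If neither does, troubleshoot. You need to check your own cells because experience is mixed: sulfide salts can lift total persulfidation elsewhere over 1 to 24 hours, and the discrepancy remains unexplained.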